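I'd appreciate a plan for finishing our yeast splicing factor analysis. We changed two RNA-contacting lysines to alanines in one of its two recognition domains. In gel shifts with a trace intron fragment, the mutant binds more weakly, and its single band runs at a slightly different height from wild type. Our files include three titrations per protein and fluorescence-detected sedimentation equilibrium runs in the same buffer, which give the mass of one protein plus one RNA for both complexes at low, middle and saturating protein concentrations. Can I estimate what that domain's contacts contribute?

Yes, and you already have the data you need. A displaced mutant band deserves attention when the mutation might have driven the protein into multimers, since the affinity ratio would then compare complexes of different composition. Your sedimentation runs show 1:1 complexes for both proteins across the titration, which removes that concern. Losing two positive charges, or a small change in shape, can alter mobility by itself.

Go ahead with the ordinary analysis. Quantify bound and free RNA in every lane after background subtraction, and plot the bound fraction against protein concentration. With RNA well below Kd, fit each titration to a single-site curve, fraction bound = plateau × [protein]/(Kd + [protein]), and inspect the residuals as usual.

Average ln Kd over the three repeats for each protein, subtract the wild-type mean from the mutant mean, and multiply by RT at your binding temperature. Report this ΔΔG, with its propagated error, as the contribution of the contacts you removed. Include the sedimentation masses so readers can see that the complexes are comparable.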